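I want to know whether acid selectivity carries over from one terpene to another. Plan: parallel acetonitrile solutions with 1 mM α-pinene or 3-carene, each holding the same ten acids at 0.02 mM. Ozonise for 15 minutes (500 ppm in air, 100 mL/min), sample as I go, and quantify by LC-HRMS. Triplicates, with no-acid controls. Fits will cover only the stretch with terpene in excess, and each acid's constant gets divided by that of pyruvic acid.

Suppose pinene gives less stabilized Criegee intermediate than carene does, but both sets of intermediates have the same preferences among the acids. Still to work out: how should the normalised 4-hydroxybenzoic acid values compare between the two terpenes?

The normalised 4-hydroxybenzoic acid values should be the same for both terpenes, within replicate scatter.

Each acid's fitted constant is its rate coefficient multiplied by the effective concentration of stabilized Criegee intermediate. Pinene's lower yield should slow the loss of all the acids by a common factor, which cancels on dividing by pyruvic acid in the same solution. What remains is the relative preference, assumed here to be identical.

Could hydroxyl radicals consume enough of the aromatic acid to upset that cancellation? It reacts rapidly with them, but so does the terpene, which starts in fiftyfold excess over it. Acetonitrile reacts slowly, but at about 19 M it is another major sink. Roughly, this acid should intercept under 1% of the radicals, whereas the acids are efficient traps for the stabilized intermediates. Radical loss should therefore be a minor contribution while terpene remains in excess, which is the stretch being fitted.

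Expect smaller raw constants with pinene, and a pinene-to-carene ratio of normalised values close to 1.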